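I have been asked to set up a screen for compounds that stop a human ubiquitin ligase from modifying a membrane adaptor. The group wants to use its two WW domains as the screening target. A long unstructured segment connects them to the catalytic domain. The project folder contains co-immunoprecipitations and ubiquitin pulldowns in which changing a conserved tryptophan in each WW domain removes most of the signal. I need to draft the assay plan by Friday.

This whole screen assumes that the ligase needs its WW domains, and those blots cannot settle that. Mutated domains left in place might misfold or obstruct an enzyme that could manage without them. Before ordering compounds, I will delete both folds precisely, leave the unstructured segment intact, and repeat both assays beside wild type at matched expression. If the adaptor is still bound and modified, I will believe the deletion and recommend reconsidering the target. If activity goes, I will need folding checks and different endpoints before committing.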